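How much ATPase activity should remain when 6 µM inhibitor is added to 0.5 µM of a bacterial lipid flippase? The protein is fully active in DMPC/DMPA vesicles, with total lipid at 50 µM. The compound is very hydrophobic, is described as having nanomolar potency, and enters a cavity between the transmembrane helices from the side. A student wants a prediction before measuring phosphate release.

The measured rate depends on how much inhibitor reaches the pocket from within the bilayer. For R inhibitors and L lipids per protein, complete uptake gives a maximum membrane mole fraction of

x = R/(R + L).

Here R = 12 and L = 100, so x is about 11%. This is only a ceiling, because even a hydrophobic compound may penetrate poorly. Affinity and molar excess therefore cannot fix occupancy, and the effective dose can depend on the lipid.

DMPC/DMPA can demand some 30 times more compound than native-like POPE/POPG. If that holds here, twelve equivalents fall far short, and the prediction is nearly full activity. The factor has little evidence behind it, and the penetration explanation is unproven, so the dependence must be measured.

To isolate it, hold L at 100 and reconstitute in POPE/POPG (4:1) as well. Vary R from 1 to at least 300 in both, allow one hour at room temperature, and divide each rate by its matching solvent control. At R = 300, x reaches 75%, so lost activity could mean aggregation or membrane disruption. It follows that one should adopt the mixture that preserves basal activity and responds at low R.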